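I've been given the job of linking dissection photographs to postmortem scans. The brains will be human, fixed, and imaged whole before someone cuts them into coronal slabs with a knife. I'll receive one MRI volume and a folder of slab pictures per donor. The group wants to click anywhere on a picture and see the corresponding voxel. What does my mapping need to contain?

My first instinct is to find a plane and stretch the picture over it. That won't be enough. Hand-cut faces generally correspond to curved surfaces in the scan, and sideways stretching never reaches a voxel at another depth. Each point needs its own depth correction.

I'll prepare grayscale pictures at MRI resolution, with background and damage excluded, and score matches with modality independent neighborhood descriptors. A manual placement, rigid search, 3D affine fit and in-plane warp will get me close. Then comes the essential part: I'll optimize all three displacement components at once, at about 32 control points. Through-plane movement sometimes reaches 6.5 mm, and I mustn't treat that as a maximum.

At each stage I'll check gray-white contours on both sides and along the midline, plus the Jacobian for unrealistic stretching. If patches still disagree, I'll try each hemisphere alone, blend the transformations and look again, since that remedy has only scant visual support.

One fit across both hemispheres typically aligns very well, so that will be my default.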